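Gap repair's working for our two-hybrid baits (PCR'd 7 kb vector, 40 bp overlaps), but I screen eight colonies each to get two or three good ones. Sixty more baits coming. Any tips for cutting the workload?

I'd fix the vector background once, before starting the sixty. Your bad clones are probably empty vector, from surviving PCR template or a backbone that recloses. At 85% correct, two colonies per bait will find a good one about 98% of the time.

1. Check what the failures are. Transform vector alone beside vector plus insert, and sequence a few bad clones. An intact original cloning site means template carryover, joined ends mean reclosure, and tiny inserts mean primer dimers from the bait PCR.

2. Make one large, clean vector batch. Cut the template within the region your primers exclude, use about 1 ng per PCR, then treat with DpnI and gel-purify. A 7 kb product can look right yet have incomplete overlaps, which may favor reclosure. Check by re-amplifying a dilution with 20-base primers matching its outermost bases, with a good bait plasmid and water as controls. If only the plasmid amplifies, remake the vector with another polymerase, such as PrimeSTAR GXL, and retest. A pass shows only that some ends are intact, so aliquot it once adding insert gives at least ten times the vector-only colony count.

3. Use 25 to 50 ng of vector with a fivefold molar excess of insert. If you found tiny inserts, use a hot-start polymerase, less primer and a bead cleanup at about 0.7 volumes, which is easy in plates. Use more beads for baits under about 400 bp.

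4. Work in 96-well format. Keep the same tails on every bait, transform from a master mix, and screen with one flanking primer pair. Test two colonies each and return to the plate only for misses.

5. Sequence the colony PCR products directly to confirm identity and reading frame, and rescue plasmids only when you need the DNA. Patch the same colonies for autoactivation tests while you wait.

Pilot this on four baits, including your longest. If reclosure still dominates, amplify the backbone as two pieces overlapping within the yeast marker, which usually lowers background. If only particular baits stay difficult, suspect toxicity and try a low-copy vector or separate domains.

If you need all sixty as E. coli stocks anyway, Gibson assembly works with the same overlaps and saves the rescue step.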